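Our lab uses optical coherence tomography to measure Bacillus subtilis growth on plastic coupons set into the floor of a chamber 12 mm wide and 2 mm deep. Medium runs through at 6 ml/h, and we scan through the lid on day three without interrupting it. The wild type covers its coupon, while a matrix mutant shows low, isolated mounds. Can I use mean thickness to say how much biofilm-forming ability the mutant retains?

The detail that stands out is 6 ml/h through a chamber 2 mm deep. Wall shear stress is about 6μQ/(wh²), using viscosity, flow rate, width and depth, which gives only around 0.2 mPa. Your coupons face upwards and can collect sediment, and a scan cannot tell you whether a mound is anchored or alive. The mutant could therefore be far more defective than its thickness suggests.

Add a flush. With spare wild-type coupons, turn up the flow gradually until nothing drifts and thickness stops falling, staying below the point where structures tear. Use that rate and duration for every chamber, with complete medium at growth temperature. Scan identical positions before and after, and compare the strains by retained thickness.

Next, restore the original flow, stain with SYTO 9 and propidium iodide, and examine the remaining mounds by fluorescence microscopy. Those that persist and appear viable support a claim of reduced biofilm formation. Describe the ones that washed off as loosely associated cells.

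Only your paired scans can show how large the effect is. Report both sets, because a matrix mutant may build real but fragile biofilm.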